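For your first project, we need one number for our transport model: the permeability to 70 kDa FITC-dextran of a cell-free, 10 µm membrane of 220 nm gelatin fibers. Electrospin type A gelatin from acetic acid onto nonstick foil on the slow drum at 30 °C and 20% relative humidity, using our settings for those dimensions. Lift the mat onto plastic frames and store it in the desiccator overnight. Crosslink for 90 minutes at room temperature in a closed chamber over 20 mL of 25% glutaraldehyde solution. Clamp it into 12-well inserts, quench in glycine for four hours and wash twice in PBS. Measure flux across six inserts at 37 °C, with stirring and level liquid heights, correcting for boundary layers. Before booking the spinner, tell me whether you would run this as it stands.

The number is useful only if the membrane measured still has the structure the model assumes. The spinning settings are established for these dimensions, and dry air, nonstick foil and frames should help deliver an intact mat. Glycine quenching should limit reactions with residual aldehyde, while level liquid heights suppress pressure-driven flow. Dextran of this size is typically about 12 nm across, so it should pass readily through an open mesh.

Boundary layers need more thought. A thin, porous mat may resist diffusion no more than a few tens of micrometres of water, so the planned correction could be a large part of the measurement. That affects precision, but stirring and correction are the right approach.

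Crosslinking could change the object itself. Too little exposure leaves gelatin that swells or dissolves at 37 °C. Longer exposure stabilises it, but also prolongs contact with water vapour. A 25% glutaraldehyde solution is mostly water, and the closed chamber could approach 90% relative humidity or more. Fibers only 220 nm thick take up moisture quickly, whereas crosslinks take time to form, so they may soften and fuse before they are fixed. Overnight desiccation offers little protection once the mat is inside. Ninety minutes under these conditions therefore carries a real risk of producing a partly fused, thinner sheet, though the stated facts cannot establish how much fusion would occur. Simply shortening the exposure could exchange that problem for dissolution.

Nothing in the flux measurement would reliably expose this. Six similarly fused membranes could agree closely and give a precise permeability for the wrong structure. The established settings vouch only for the dimensions as spun.

The protocol should not be run straight through as written. Book the spinner, but first put a spare framed piece through the full crosslinking, quench and a 37 °C soak as long as the assay. Compare its fiber diameter, open pores and thickness with an untreated piece, imaging it hydrated or after critical point drying. Commit the six inserts only if the mesh survives, and otherwise move to a low-water crosslinking method. Confidence is high that this check is worthwhile, and only moderate that fusion will prove substantial.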